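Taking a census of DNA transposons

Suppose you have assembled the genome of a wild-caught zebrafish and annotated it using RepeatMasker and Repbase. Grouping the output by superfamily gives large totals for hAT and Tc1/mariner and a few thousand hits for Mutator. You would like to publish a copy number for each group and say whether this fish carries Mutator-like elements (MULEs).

The usual approach is to discard weak hits, merge fragments and add up what remains under each name. Its flaw is that RepeatMasker takes those names straight from the library. A perfect match to a misclassified consensus is still misclassified, as is every other copy of that family. Repbase has carried zebrafish Mutator entries with no recognisable MULE transposase, so your entire total may be unsupported. Releases change, so examine the one you used.

1. Extract the consensus of every family that produced hits.
2. Translate all six frames and compare them with trusted transposases from diverse MULE clades and other superfamilies, especially the related hAT and P groups. Keep the entries under test out of this reference set.
3. Add each candidate to a curated alignment of the catalytic DDE domain, using profile alignment in MUSCLE, for example. This is the deciding test: both aspartates, the glutamate and the conserved blocks around them should line up. Put doubtful candidates in a maximum-likelihood tree only if they align.
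4. Use structure as corroboration. MULEs typically duplicate 8–11 bp of target DNA, but their terminal inverted repeats may be long or missing, and a zinc finger alone is insufficient.
5. Leave a family with no recognisable transposase unconfirmed unless its termini and target site duplications connect it to a validated family.
6. Look for missed families by running tBLASTn on the assembly with one transposase per known clade, and test these likewise.
7. Confirm that divergent, known MULEs withheld from the references pass. Recheck any superfamily missing from related fishes, allowing for horizontal transfer.
8. Count insertions of validated families and tabulate the others separately. If none pass, enter "none confirmed" and footnote the raw total. If you cannot do the checks, label the Mutator count unverified.

Ancient or nonautonomous elements may have lost the domain, so failure does not demonstrate absence. Nor does the trouble with Mutator tell you how often other superfamilies are mislabelled.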